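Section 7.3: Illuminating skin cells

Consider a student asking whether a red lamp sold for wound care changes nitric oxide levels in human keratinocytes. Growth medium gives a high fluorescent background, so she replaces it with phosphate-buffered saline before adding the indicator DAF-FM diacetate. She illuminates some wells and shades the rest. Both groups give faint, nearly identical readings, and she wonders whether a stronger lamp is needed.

Before increasing the dose, she should feed the cells. Plain saline supplies no respiratory substrate, and the substrate can decide whether a light response appears and which way it goes. Pyruvate favors a modest rise. Without fuel, expect a dim baseline and possibly no response, while succinate can turn the rise into a fall. Pyruvate feeds complex I through NADH and succinate feeds complex II, although this explanation remains unproven.

The remedy is to repeat the exposure at 37°C in Dulbecco's saline containing 8 mM sodium pyruvate and 5 µM indicator. Alongside it, she should run unsupplemented saline and any other fuel she hopes to use, giving each its own foil-covered controls. Glucose cannot be assumed equivalent. She then computes 100 × (lit − covered)/covered within each buffer and reports the raw intensities too.

This behavior is known from just one retinal cell line, with one wavelength and one indicator. Her parallel wells will show whether keratinocytes share it, and only then is it worth adjusting the lamp.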